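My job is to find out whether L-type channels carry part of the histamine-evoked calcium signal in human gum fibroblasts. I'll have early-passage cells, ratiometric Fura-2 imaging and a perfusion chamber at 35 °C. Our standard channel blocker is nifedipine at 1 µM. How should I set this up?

Uneven dye loading would be most people's concern, but the ratio largely cancels it.

What bothers me is naming a pathway from one inhibitor's net effect, when anything else it touches ends up in the same number. Fucoidan, used to block particle uptake receptors on macrophages, can also stimulate uptake by some unknown route and obscure its own blockade.

Nifedipine at 1 µM can raise calcium by itself in lung fibroblasts. For gum cells that's only a suspicion, but an elevated baseline could pass for block, and a continuing climb could conceal it.

I'll start with 50 mM KCl, swapped for equimolar NaCl, then histamine. If only histamine works, L-type involvement is unlikely. If potassium evokes entry, I'll image fresh cells for two minutes without drug and right through ten minutes of nifedipine or vehicle. With a flat trace, I'll add histamine. With a rise, I'll try a structurally different blocker, again alone first.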